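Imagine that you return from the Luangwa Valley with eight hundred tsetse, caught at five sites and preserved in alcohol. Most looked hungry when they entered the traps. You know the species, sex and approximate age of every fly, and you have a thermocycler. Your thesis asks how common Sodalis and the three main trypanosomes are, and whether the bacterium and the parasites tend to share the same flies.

What goes into the tube? Most of you will say the entire fly, so that nothing is missed. But PCR cannot tell an infection from last week's dinner. An empty-looking abdomen can reportedly hold swallowed trypanosome DNA for eight days, which spans two or three feeds. The head clears within a day.

So take a clean blade for every fly, and use just the head and proboscis. Freeze it, crush it and purify the DNA. Run ITS1 for the trypanosomes and the haemolysin gene for Sodalis.

You may object that T. brucei lives in the midgut and salivary glands. Remember that it travels through the foregut and salivary ducts. Several percent of heads can be positive, although you would expect under 1% of dissected glands to be. T. vivax, T. congolense and Sodalis turn up in that same tube.

Then regress each parasite's presence on Sodalis with a logistic model, adjusting for sex, age and the site-and-species combination.

Call your outcome head positivity, because its sensitivity against dissection is unknown. The clearance figures are tentative too, so run some paired abdomens. If you need to know about midgut establishment or maturity, dissect.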